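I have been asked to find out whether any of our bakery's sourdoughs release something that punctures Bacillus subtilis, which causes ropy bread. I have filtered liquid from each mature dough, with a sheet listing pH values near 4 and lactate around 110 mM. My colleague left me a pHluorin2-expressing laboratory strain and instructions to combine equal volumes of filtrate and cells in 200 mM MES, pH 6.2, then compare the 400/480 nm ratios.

That much lactate at pH 4 worries me. Even with MES present, it could dim the sensor and flatten both excitation peaks, leaving a ratio that invents damage or hides it. I'll therefore raise each filtrate to pH 6.2 with NaOH first.

I'll also add a 440 nm excitation reading, keeping emission at 520 nm. However healthy a ratio looks, it counts only if F440 is below (F400 + F480)/2. Other wells get a pH check and a rerun. I don't know whether Bacillus shows this collapse, so I'll compare scans using adjusted and unadjusted filtrate.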